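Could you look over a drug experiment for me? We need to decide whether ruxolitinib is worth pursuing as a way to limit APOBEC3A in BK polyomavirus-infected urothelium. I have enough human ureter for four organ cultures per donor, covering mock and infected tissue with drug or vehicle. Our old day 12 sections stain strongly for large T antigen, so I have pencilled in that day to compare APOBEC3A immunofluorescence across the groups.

APOBEC3 staining arises late, when the epithelium extrudes damaged, infected cells, and it lies mainly in their virus-negative neighbours. At day 12, both infected groups would probably be blank despite abundant T antigen, leaving no signal for your drug to reduce.

Move all four groups to about day 21. Co-label APOBEC3A and VP1, and compare the cells bordering infected foci between drug and vehicle, each against its mock. The evidence for that exact day is thin, so confirm extrusion and induction in the infected vehicle group before judging ruxolitinib.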